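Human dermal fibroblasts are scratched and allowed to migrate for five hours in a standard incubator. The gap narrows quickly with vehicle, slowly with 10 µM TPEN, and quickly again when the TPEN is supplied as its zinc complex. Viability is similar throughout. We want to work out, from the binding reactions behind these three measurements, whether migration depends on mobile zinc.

Begin with TPEN's log stability constants: 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Strong cellular ligands should allow little Cu(I) to transfer. Oxygen, however, converts the transferred portion to Cu(II), removing the product and driving further transfer. Free TPEN can therefore deplete both metals.

Next, let protons and zinc compete. Near neutral pH, the apparent Cu(I) affinity is

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)],

where pZn is −log of free molar zinc. At pH 7, just 1 nM free zinc lowers log K′ from 16.4 to 10.2, about a millionfold. Slow zinc dissociation further obstructs capture. Both zinc dependence and copper dependence thus predict the observed rescue.

Separating them requires removing copper alone. Run permeant, Cu(I)-selective PSP-2 and its equimolar Cu(I) complex beside vehicle and TPEN, after checking viability. Copper dependence predicts slowing by free PSP-2 only, out of that pair. Normal migration despite confirmed copper depletion favors zinc, with manganese and iron still to be excluded.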